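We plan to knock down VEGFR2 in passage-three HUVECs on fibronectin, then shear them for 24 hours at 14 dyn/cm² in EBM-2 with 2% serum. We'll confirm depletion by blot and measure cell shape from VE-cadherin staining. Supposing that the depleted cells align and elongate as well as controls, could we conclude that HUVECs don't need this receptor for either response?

Your conclusion would be about the cells in general, while your test uses a single environment. A protein can be dispensable in one setting and necessary in another, and controls sharing that setting cannot reveal this.

Here the setting is the basal medium, and yours would lead you to dismiss a real dependence. In EBM-2 with 2% serum, VEGFR2 knockdown spares alignment and elongation, even though shear phosphorylates the receptor in that medium. In M199 it suppresses both, with or without growth supplements. The reason is unknown, and the evidence is still limited.

Before calling the receptor dispensable, run control and knockdown cells in both bases, each with 2% serum, at 15 dyn/cm² and from the same donor. Switch media four hours before flow, and include Tie-2 knockdown, which impairs both responses in either. Then test whether the VEGFR2 effect differs between media.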